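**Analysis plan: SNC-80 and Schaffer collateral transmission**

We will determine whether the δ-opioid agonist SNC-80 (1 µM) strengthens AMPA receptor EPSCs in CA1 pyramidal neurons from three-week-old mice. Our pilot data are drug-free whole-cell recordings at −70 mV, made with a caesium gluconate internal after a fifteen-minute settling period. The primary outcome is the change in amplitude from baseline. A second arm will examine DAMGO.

The internal will include 100 µM spermine. Even at −70 mV, native polyamines restrain calcium-permeable AMPA receptors, and δ agonists, like tianeptine, appear to relieve this block independently of GABA-A disinhibition. Dialysis without spermine can more than double EPSCs within ten minutes, occluding the drug's effect. Our settling period would conceal that rise.

1. We will prepare, in mM, 105 Cs-gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP, 7 disodium phosphocreatine and 0.1 spermine, at pH 7.4 and slightly below bath osmolarity.
2. With GABA-A and NMDA receptors blocked, we will hold at −70 mV and evoke about 20% of the maximal response every 6–10 seconds.
3. Acquisition will begin at break-in. We will divide mean amplitude at 10–15 minutes by that of the first 30 seconds. Values near one indicate stability, while large increases suggest washout.
4. We will measure responses 10–20 minutes after adding drug, avoiding pathways that have undergone long-term potentiation, which can also occlude enhancement.
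5. Spermine-free cells will be interleaved and their drug responses compared. The evidence rests on small samples and laboratories disagree, so we must establish the dependence here.
6. We will test whether NASPM (200 µM) reverses enhancement, whether pipette GDP-βS (0.5 mM) prevents it, and whether spontaneous EPSCs grow without becoming more frequent. These signs of a postsynaptic mechanism are established for tianeptine and need verifying for our agonists. Antagonists will identify the receptor, with partial loss expected if both µ and δ contribute.

Direct µ enhancement is disputed, since some agonists show only disinhibition even with native polyamines intact. DAMGO, whose spermine dependence is unknown, will therefore also be tested in field recordings with and without GABA-A blockade. Enhancement lost under blockade will suggest disinhibition.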